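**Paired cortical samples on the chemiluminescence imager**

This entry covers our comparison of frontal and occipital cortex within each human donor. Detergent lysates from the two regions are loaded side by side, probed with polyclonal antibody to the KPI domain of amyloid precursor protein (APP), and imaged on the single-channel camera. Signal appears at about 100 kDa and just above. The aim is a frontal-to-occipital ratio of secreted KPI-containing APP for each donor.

1. Probe adjacent strips with anti-KPI and cleavage-specific anti-sAPPα and anti-sAPPβ, then align their ladders. Evidence on these bands is sparse, so check each antiserum.

2. Measure only the KPI band matching the upper sAPP bands. An extra band near 100 kDa, possibly immature APP or APLP2, can lack both cleaved ends, and pairing will not cancel it if regions differ.

3. Label the ratio "pooled APP-KPI", because the upper band may include full-length protein.

4. Calculate secreted-form ratios from the upper cleavage-specific bands, since anti-KPI alone cannot establish secretion.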